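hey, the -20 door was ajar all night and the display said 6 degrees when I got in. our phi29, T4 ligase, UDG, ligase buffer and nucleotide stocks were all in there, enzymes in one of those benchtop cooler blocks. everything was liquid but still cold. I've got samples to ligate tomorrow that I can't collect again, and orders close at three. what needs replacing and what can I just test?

Probably nothing is ruined by one night at 6 °C, and enzymes in glycerol are normally liquid anyway. Since your samples are irreplaceable, though, order ligase and buffer before three for morning delivery. Add phi29 if there's no spare, as it's the least stable.

Move everything to a working freezer and test today:

- For ligase and buffer, vortex the buffer to dissolve any precipitate, then ligate a control substrate. Include tenfold diluted enzyme, since excess can hide lost activity.
- For phi29, amplify a known circle and compare the rate with an earlier run.
- Keep the UDG and nucleotides, which are hardy. Your usual positive control will cover them.

Tomorrow, use only new or tested reagents and hold back half of each sample if possible. If the controls fail and delivery slips, keep the samples frozen and wait.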